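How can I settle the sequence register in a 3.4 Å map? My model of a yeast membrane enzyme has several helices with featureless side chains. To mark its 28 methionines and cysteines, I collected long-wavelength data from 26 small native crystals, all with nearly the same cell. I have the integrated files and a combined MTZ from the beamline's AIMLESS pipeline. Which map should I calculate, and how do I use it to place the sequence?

Sulfur changes Friedel-related amplitudes by only about 1%, which is little enough for residual scaling errors to swamp. You need an anomalous difference Fourier map, but one calculated from the pipeline file could lack real sulfur peaks even at high multiplicity.

Go back to the 26 unmerged files, index them consistently with your model, and run phenix.scale_and_merge with Friedel mates kept apart. Its local scaling and anomalous weighting help those small differences survive. Include crystals that show no signal individually. If sweep lengths differ greatly, reduce minimum_datafile_fraction below the ratio of your smallest to largest observation count.

Inspect the result with phenix.anomalous_signal. Should it still be weak, collect long, low-dose sweeps, working toward multiplicity in the hundreds.

Then calculate the map from the new anomalous differences and your model phases shifted by 90°. Choose the register that puts methionine and cysteine sulfurs into the peaks.

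This merging advice rests on limited experience with substructure searches, so make the map from both files and compare peak heights at sulfurs you already trust.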